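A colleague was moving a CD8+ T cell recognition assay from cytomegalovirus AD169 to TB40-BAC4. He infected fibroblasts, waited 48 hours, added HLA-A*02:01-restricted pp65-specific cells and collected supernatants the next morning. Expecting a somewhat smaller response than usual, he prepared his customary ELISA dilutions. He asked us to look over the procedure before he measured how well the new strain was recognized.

The main weakness is the expectation of a modest drop. In this design, recognition can fall to background, even with IFN-γ pretreatment and although TB40-BAC4 lacks US2, US3 and US6. The apparent resistance of pp65 to US11 probably comes from AD169 delivering so much antigen that presentation precedes evasion. Diluting his samples could also hide any weak response that remains.

We recommend these steps.

1. Match the allotype to the remaining immunoevasins. TB40-BAC4 retains US11, to which HLA-A*02:01 is sensitive.
2. Assay the test supernatants undiluted, keeping dilution series for positive controls.
3. Include uninfected, peptide-loaded and AD169-infected targets from one fibroblast line.
4. Use a line carrying both HLA-A*02:01 and HLA-C*07:02, and test the same infected cells with an HLA-C*07:02-restricted IE-1 clone. That allotype largely resists US2 and US11, and HLA-C*07:01 cannot replace it. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection, washing before co-culture.
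5. Calculate (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero, with working peptide and HLA-C controls, indicates poor presentation of that epitope. If both clones respond only to peptide, stain for IE-1 to check infection. Blaming US11 requires a matched virus lacking it.
6. If a pp65 signal is essential, try earlier addition, and vary dose and effectors separately with one virus stock. Engineered pp65-specific T cells cultured with targets from the time of infection can respond to TB40, and a highly active line can degranulate against Merlin. Earlier addition alone may not suffice.

Support for the loss rests on a narrow set of conditions, and other laboratories have mixed findings. He should treat background as a real possibility and let these controls establish what happens in his system.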